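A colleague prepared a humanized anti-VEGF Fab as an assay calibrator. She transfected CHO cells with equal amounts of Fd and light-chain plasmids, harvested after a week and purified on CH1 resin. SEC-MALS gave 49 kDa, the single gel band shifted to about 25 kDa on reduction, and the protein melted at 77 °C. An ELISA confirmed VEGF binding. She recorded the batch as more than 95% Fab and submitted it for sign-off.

**Review**

These data do not yet show that Fab is even the main component. Some humanized Fd chains evade BiP retention and are secreted as disulfide-linked homodimers despite light-chain co-transfection. Such dimers match Fab in CH1 capture, size, gel pattern and melting temperature. They are not expected to bind antigen, but a mixture would still give a positive ELISA.

The essential addition is non-reduced intact LC-MS. Calculate the Fd–light, Fd–Fd and light–light masses, subtract 2 Da per disulfide, allow for modifications and search for all three. Detecting both chains after reduction would not exclude a mixture.

If Fd–Fd appears, resolve the reduced chains and measure their calibrated molar Fd:light ratio, R. Provided only Fab and Fd dimer are present, the dimer fraction is (R−1)/(R+1), so a ratio of 2 would mean one third. Repeat the expression with more light-chain plasmid, trying a fivefold excess, and recheck mass and binding because success may depend on the sequence.

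For now, the record should read "consistent with Fab, Fd homodimer or a mixture."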